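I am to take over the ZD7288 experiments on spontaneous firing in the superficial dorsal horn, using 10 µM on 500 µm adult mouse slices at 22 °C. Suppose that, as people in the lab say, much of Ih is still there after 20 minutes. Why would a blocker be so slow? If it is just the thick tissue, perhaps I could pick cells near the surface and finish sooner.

The slowness is real. In these neurons, under these conditions, getting close to full block can take well over an hour. Its cause is unsettled. The drug may move slowly through the tissue, or it may be slow to reach its site inside the cell, in which case a surface neuron might save me no time. Nor are all drugs this slow here, since half an hour is enough for synaptic blockers.

So I can't justify a short exposure by choosing shallow cells, cutting thinner or warming the bath. To shorten it, I would have to follow Ih itself, stepping from −62 to −132 mV for 1.5 seconds every five minutes and subtracting instantaneous from steady-state current. I would need it almost abolished in drug while it held steady in vehicle.

For now, I'll take a baseline at the end of 30 minutes of synaptic blockade, add ZD7288 for 90 minutes, and judge firing in the last five, with vehicle runs to match.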